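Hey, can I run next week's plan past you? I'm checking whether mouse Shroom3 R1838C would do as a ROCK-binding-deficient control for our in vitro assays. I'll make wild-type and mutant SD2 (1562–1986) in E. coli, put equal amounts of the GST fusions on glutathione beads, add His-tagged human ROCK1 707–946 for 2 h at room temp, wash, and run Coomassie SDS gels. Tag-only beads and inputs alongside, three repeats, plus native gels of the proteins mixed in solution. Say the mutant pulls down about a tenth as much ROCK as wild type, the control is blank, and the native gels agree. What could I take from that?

That would say R1838C substantially weakens direct binding of SD2 to ROCK1. You're using purified proteins, equal bait and visible inputs, and the difference appears both on beads and in solution.

The one thing I'd pause over is that GST dimerises, which can strengthen a weak interaction by presenting two copies of the bait together. For that to mislead you, though, the tag would have to bind ROCK itself or act very differently on the two proteins. Your blank tag-only beads rule out the first. As for the second, both fusions carry the same GST in the same place, so they get the same help. If anything, extra avidity would tend to prop up a weak binder and narrow the gap. The agreement on native gels also shows that the difference doesn't depend on crowding on the beads or on your washes.

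So the straightforward reading holds, and R1838C would do as a ROCK-binding-deficient control for your in vitro assays. I'd describe it as strongly impaired, since a tenth of the wild-type signal is still some binding, and that may rise at higher protein concentrations. The figure is relative recovery under your conditions, so don't quote it as a tenfold change in Kd. Use the mutant at the same concentration as wild type, around the range you tested, and go ahead with the plan.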